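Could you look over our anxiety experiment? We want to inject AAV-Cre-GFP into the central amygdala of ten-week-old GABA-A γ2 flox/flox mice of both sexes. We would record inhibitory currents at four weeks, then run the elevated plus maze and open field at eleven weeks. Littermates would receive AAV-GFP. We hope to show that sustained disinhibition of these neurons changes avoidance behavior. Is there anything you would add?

I would add a direct test that the neurons survive until the behavior is finished. In the adult mouse paraventricular hypothalamus, γ2 deletion initially looks like straightforward disinhibition, yet causes apoptosis by eight weeks and visible tissue loss by twelve. That outcome is not established for the amygdala, but you cannot assume it is spared, and your maze could end up measuring a lesion.

Start with this plan.

1. Collect tissue at four weeks, at eight weeks and immediately after the final behavioral test, including AAV-GFP littermates and both sexes each time.
2. Stain for cleaved caspase-3 to detect ongoing apoptosis.
3. Count NeuN-positive neurons throughout the central amygdala, blind to treatment. Good recordings describe only surviving cells, and a negative final caspase stain can miss earlier death.

If counts are normal and caspase is not increased throughout, interpret the behavior as altered signaling. If either test fails, report an effect of γ2 deletion accompanied by cell death, without assigning it to disinhibition. Add the tissue cohorts to your breeding request now.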